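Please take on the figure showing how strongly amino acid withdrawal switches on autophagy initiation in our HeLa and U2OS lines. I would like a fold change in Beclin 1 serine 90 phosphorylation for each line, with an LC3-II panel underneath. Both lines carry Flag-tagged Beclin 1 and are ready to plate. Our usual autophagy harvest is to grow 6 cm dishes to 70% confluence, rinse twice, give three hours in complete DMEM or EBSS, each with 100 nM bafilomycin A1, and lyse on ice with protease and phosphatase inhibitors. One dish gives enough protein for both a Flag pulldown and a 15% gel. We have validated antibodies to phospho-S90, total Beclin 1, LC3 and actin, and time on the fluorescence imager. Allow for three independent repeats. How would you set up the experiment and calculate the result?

The usual harvest is built for LC3, where bafilomycin preserves LC3-II that lysosomes would otherwise destroy. I need to consider what else the drug does to the dish supplying my pulldown. It blocks the V-ATPase, which also supports amino acid signalling to mTORC1, and it cuts off amino acids recycled from lysosomal digestion. After three hours, my fed cells could therefore be partly signalling starvation. If that raises S90 phosphorylation, my denominator rises and the fold change shrinks. I am unsure how large the effect would be, and it could differ between HeLa and U2OS. Having drug in both dishes does not cancel it, while a convincing LC3 panel would not reveal it.

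The medium swap also removes more than amino acids. EBSS takes away serum and vitamins, and usually lowers glucose, so I could credit amino acids with a response to several stresses.

After lysis I see less to worry about. Ice and phosphatase inhibitors should preserve the phosphate. Uneven Flag recovery or different expression between lines is handled by measuring total Beclin 1 in the same eluate. Starvation could move some Beclin 1 into poorly soluble membranes, but detergent lysis should recover most of it. Three hours might miss an early peak, so my number will describe that time point only.

I will plate four dishes per line, fed and starved, each with vehicle or bafilomycin, making 24 dishes over three repeats. In place of the EBSS swap, I will compare DMEM with and without amino acids, both containing dialysed serum. From the vehicle dishes alone, I will divide phospho-S90 by total Beclin 1 in the pulldown, then divide starved by fed within each repeat, plotting the three values and their geometric mean for each line. Underneath will go LC3-II over actin for all four conditions, with flux read as bafilomycin minus vehicle.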